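This method is for measuring agonist-induced neurite outgrowth in dopamine-producing cells engineered to express the D1 dopamine receptor. In ordinary serum-containing medium, NS-1 cells (a PC12 subclone) stably expressing human D1 extend neurites with no added agonist. Vehicle wells therefore show more outgrowth than parental cells and do not give an unstimulated baseline.

The cells make their own dopamine, which activates the introduced receptor. Depleting dopamine with reserpine inhibits the spontaneous outgrowth, as does blocking D1 with the antagonist SCH-23390. Reserpine leaves the receptor available, so an added agonist still drives outgrowth.

For D1-expressing NS-1 cells, run the assay in medium containing 10 µM reserpine, in both vehicle and agonist wells. Include 10 µM SKF81297 as a positive control, since this D1 agonist restores outgrowth under reserpine within 48 hours. Measure neurites at 48 hours and compare each agonist response with reserpine plus vehicle. Include untreated parental and untreated D1 cells to show how large the background is and how much of it reserpine removes.

One way to maintain the line is to grow, passage and plate it with the dopamine receptor antagonist haloperidol at 10 µM, then wash this off the day after plating. If you do so, wash thoroughly, as leftover antagonist could weaken the agonist response. The cells extend neurites spontaneously after washout, so the assay still needs reserpine.

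The background and its remedy are established for neurite outgrowth in an NS-1 line stably expressing human D1, at the concentrations above. For dose-response curves or short-term signaling in such a line, include wells with and without reserpine as a cheap precaution. With another receptor whose ligand the host makes, add an antagonist-only control.

Before moving another dopamine-producing D1 line into reserpine, compare 48-hour outgrowth in parental cells with that in D1 cells given vehicle, SCH-23390, reserpine, SKF81297, or reserpine plus SKF81297, each drug at 10 µM. Adopt reserpine if it lowers an elevated baseline and the agonist restores outgrowth.

Ordinary medium is appropriate when receptor-expressing cells match parental cells in vehicle and still respond to agonist. It is also the sensible starting point for hosts that make no dopamine, with parental and antagonist-only wells included in the first run. For NS-1 cells stably expressing D1, test agonists in 10 µM reserpine by default.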